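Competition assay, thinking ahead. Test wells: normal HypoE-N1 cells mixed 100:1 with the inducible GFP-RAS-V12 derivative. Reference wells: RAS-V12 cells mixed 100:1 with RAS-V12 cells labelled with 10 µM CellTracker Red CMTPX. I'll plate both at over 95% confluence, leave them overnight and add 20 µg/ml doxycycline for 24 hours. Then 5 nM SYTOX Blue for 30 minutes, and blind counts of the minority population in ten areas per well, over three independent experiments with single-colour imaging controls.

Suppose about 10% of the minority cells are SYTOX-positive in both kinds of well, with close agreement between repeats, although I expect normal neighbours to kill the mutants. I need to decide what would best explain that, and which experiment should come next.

The best reading is that normal neighbours cause no detectable extra membrane-permeable death at 24 hours, and that about 10% is the background for induced RAS-V12 cells in crowded culture. The next experiment should be a longer time course that follows the fate of individual minority cells.

Could CMTPX be raising the reference death rate and hiding competition? It would have to kill almost exactly the fraction that normal neighbours kill, in all three experiments. Since 10 µM is an ordinary, generally well-tolerated loading concentration, that coincidence is unlikely. The unlabelled RAS-V12 cells in the existing reference images should also be about 10% positive.

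Timing and the route of elimination explain more readily why the expected effect might be absent. RAS must accumulate after doxycycline is added, so the cells have differed from their neighbours for less than a day. SYTOX also counts only permeable cells still present, missing early apoptotic cells and those already detached or digested.

I will image the same two mixtures from induction to about 72 hours, with a spectrally compatible caspase reporter, recording division, death, detachment and engulfment, and counting minority cells per field. Uninduced mixtures with tracker-labelled minority cells will test dependence on RAS. Greater loss among normal neighbours would support competition and show its timing. Matching survival and growth would mean that these cells do not compete appreciably under these conditions.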